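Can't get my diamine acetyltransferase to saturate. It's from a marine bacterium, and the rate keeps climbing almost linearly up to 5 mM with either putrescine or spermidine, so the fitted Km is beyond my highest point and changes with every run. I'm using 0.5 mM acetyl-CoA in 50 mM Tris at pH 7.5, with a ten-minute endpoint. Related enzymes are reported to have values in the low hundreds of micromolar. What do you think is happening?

My best bet is that neither putrescine nor spermidine is its preferred substrate. Annotations in this family predict specificity poorly, and a poor substrate often gives this nearly straight line. Your Km wanders because, without curvature, the data only define Vmax/Km.

First, run the series without enzyme and subtract it, since amines react slowly with acetyl-CoA on their own, also linearly with concentration. If the remaining rate doubles with twice the enzyme, work through these:

1. It may prefer another substrate. Screen spermine, norspermidine, 1,3-diaminopropane and cadaverine at 0.2 and 2 mM. Include thialysine and 2,4-diaminobutyrate, whose acetyltransferases can carry similar annotations. A strong rate at both concentrations suggests a low Km, provided acetyl-CoA isn't running out.
2. The pH may be too low. The attacking amine must be unprotonated, and little is at 7.5. Compare pH 7.5, 8.5 and 9 with matched blanks. If you use DTNB, add it after quenching, near pH 7.5 to 8, because it hydrolyses in alkali. Adjust your amine stocks to assay pH too, as free bases can raise the pH with each addition and disguise saturation.
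3. It may need salt, as some marine enzymes do. Try 0, 150 and 500 mM KCl, though salt can also weaken polyamine binding.

All three fit on one plate. Take the best condition and run a twofold series from about 20 µM to 20 mM. Check at 2, 5 and 10 minutes that product accumulates linearly, with under 10% of either substrate consumed. If there is a lag, preincubate with the amine and start with acetyl-CoA. If the sequence resembles SpeG, compare that order with your usual one even without a lag, using spermidine and keeping it in the enzyme dilutions too (count the carryover). SpeG has an allosteric polyamine site, and some homologs may saturate much sooner when primed this way.

If it still won't saturate, divide the initial slope of rate against substrate by the enzyme concentration and report that as apparent kcat/Km, stating that Km exceeds your tested range. That is a legitimate result, and millimolar values do occur in this family.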